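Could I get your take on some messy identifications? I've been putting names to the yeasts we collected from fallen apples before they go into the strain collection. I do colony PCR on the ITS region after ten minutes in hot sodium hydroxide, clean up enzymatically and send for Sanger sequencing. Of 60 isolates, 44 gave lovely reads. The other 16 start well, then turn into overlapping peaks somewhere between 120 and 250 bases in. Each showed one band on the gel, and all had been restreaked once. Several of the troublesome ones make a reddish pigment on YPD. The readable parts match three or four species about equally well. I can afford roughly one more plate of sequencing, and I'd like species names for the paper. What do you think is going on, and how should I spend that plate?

My best bet is that many are in the Metschnikowia pulcherrima group. These are common on apples, make the red pigment pulcherrimin, and carry differing ribosomal repeats within one genome. A small insertion or deletion puts the copies out of register, giving one gel band but a read that suddenly doubles. Restreaking won't cure that.

The other candidates are slippage after a long single-base run, which you can see in the trace and read from the other side, and mixed cultures, which often turn messy where the conserved sequence ends.

Before spending anything, streak all 16 again and check for multiple colony types. Include YPD with about 20 mg/L ferric chloride, which deepens pulcherrimin to maroon, often colouring the agar too. Salmon colonies unchanged by iron suggest Rhodotorula or its relatives. An ITS1/ITS4 product near 400 bases also supports Metschnikowia, compared with roughly 600 for Rhodotorula.

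Using fresh single colonies, I'd spend 32 wells on the large-subunit D1/D2 region in both directions with NL1 and NL4, and 16 on ITS from the opposite end. If your provider accepts partial plates, see those results first. Then use up to 32 wells on TEF1 or RPB2 in both directions for unresolved isolates, checking beforehand which has type-strain sequences for your candidates. Keep the last 16 for failures. If it must all go at once, include the protein-coding gene from the start. Clean ITS after purification points to a mixture, whereas doubling at the same position points to the strain's own sequence.

Expect most of the other yeasts to get names, but the pulcherrima group may stay ambiguous even with extra genes, and merging several of its species has been proposed. Compare against type strains, mark double peaks with ambiguity codes, and report unresolved ones as "Metschnikowia sp., pulcherrima clade". That is perfectly publishable. I wouldn't pay to clone the ITS, since copies from one isolate can match different species.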